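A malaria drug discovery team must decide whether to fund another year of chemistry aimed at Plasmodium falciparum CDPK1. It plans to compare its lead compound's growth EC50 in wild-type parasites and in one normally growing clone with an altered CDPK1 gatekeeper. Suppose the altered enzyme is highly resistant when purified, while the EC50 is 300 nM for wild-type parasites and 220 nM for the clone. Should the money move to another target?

**1. Do these values justify abandoning CDPK1?**

They do not justify it alone. That reading assumes that only drug binding differs between the lines. Gatekeeper-altered CDPK1 is also roughly half as active, despite normal parasite growth, and equal or slightly increased sensitivity is the expected result. The budget would be moving on a confounded comparison.

**2. What should the team measure first?**

It should assay both enzymes on a separate substrate and divide each rate by enzyme amount, because autophosphorylation can conceal a severe defect. It should repeat the curves with two independent mutant clones, add an unrelated antimalarial, and measure CDPK1 inhibition inside treated parasites. With a weakened enzyme, it should also test the lead against PKG, a possible backup.

**3. How should the results direct the money?**

If the clones disagree or the unrelated drug shifts too, pay for a cleaner comparison. If growth stops at doses that leave cellular CDPK1 working, fund a search for the compound's real target. Otherwise, try a second CDPK1 inhibitor that spares PKG and that the mutant enzyme resists. Strong, specific resistance to it would support continuing with that chemistry, while none would make off-target action the leading explanation to fund next.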